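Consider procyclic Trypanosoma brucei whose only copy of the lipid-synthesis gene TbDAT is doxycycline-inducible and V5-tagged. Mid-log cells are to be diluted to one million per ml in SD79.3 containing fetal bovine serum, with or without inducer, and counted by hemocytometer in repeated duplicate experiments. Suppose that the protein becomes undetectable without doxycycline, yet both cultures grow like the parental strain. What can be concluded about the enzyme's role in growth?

I first wonder whether serum could cover the loss. Roughly, 10% serum supplies tens of micrograms of phospholipid per ml, while ten million cells need around ten micrograms. Ether lipids, the products most dependent on this acyltransferase, are only a few percent of that supply, so scavenging could meet some of the demand. Even complete rescue, though, would leave the enzyme dispensable in this medium. It would only undermine a claim about lipid-poor conditions.

Could stored material carry the cells? One passage from one million to 10–20 million per ml allows only three or four doublings, but that already dilutes inherited lipid to about a tenth, and existing protein falls at least as fast. Normal growth continuing after the protein disappears makes reserves an unlikely explanation. A blank V5 blot could still conceal a few percent of the enzyme, so I would describe this as depletion.

I conclude that TbDAT can be depleted below detection without slowing procyclic growth in serum-containing SD79.3 over the period followed. It is apparently dispensable under those conditions. That leaves open whether lipid composition changes and whether the enzyme is needed in lipid-depleted medium or in the fly.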